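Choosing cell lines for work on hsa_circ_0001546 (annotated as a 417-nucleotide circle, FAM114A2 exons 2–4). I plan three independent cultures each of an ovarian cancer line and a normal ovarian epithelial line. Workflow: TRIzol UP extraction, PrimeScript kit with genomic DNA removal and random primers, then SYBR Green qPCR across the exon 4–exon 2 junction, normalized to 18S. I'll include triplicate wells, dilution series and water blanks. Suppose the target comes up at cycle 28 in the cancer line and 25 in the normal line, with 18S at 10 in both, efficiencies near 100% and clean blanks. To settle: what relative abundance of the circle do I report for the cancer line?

ΔCt is 28 − 10 = 18 in the cancer line and 25 − 10 = 15 in the normal line, so ΔΔCt is 3. With efficiencies near 100%, each cycle represents a twofold difference.

Could linear FAM114A2 RNA contribute, since there is no RNase R step? It would need to contain exon 4 followed by exon 2, an order that back-splicing creates and ordinary splicing does not. On the linear transcript these primers face away from each other and give no exponential product, so digestion isn't needed for this comparison. Random primers copy the circle without needing a poly(A) tail, and any extra copies made as reverse transcriptase travels around it should scale similarly in both lines and cancel in the ratio.

I'll average the triplicate wells and calculate the spread from the ΔCt values of the three independent cultures. Normalized to 18S, the circle's relative abundance in the cancer line is 2^−3 = **0.125, or about one-eighth of the level in the normal line**.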